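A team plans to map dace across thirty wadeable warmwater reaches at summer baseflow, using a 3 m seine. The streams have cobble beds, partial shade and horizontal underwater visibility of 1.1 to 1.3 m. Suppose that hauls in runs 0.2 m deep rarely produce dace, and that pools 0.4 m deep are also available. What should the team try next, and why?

Model answer: The obvious adjustment changes the sampling location while keeping the detector. However, conditions that improve one method need not improve another, and continued failure can then look like confirmation of absence.

Here, extra depth does not raise seine detection. Dace probably evade the net, although this mechanism is unconfirmed. Hauling the pools could therefore strengthen a mistaken belief that they are rare.

The team should snorkel. Detection by that method rises with depth to about 0.4 m and generally exceeds seining even near 1 m visibility, since low clarity penalises both. One or two observers should move upstream in lanes at about 2 m per minute, in good daylight, through 100 to 200 m of pools and runs. They should walk and scan wherever a mask cannot be submerged, and survey every reach at least twice.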